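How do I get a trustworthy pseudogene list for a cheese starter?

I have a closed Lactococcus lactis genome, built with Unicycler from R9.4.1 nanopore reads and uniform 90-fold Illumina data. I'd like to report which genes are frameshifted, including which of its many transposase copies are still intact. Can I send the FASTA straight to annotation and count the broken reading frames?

Polish first, because leftover indels mimic frameshifts, and short reads struggle to correct repeated genes like transposases. Run medaka once with your basecaller's model, then four rounds of NextPolish with the Illumina reads. Medaka can repair repeats but pushes total errors from tens into the thousands, mostly homopolymer indels. NextPolish clears those, typically leaving a handful, whereas short-read polishing alone leaves dozens. Annotate only that final sequence. The benefit is unconfirmed in Lactococcus, so also finish a copy without medaka and check any differing frameshifts against both read sets.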